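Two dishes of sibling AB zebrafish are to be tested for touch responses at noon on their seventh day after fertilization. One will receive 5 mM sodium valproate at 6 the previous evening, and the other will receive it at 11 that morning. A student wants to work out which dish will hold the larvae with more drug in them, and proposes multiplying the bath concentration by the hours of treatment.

Body content equals cumulative entry minus cumulative loss. It therefore shrinks whenever loss outpaces entry, whereas concentration multiplied by time can only grow.

In AB larvae under these conditions, the 1-hour level, C₁, is a few percent of the bath, and the 18-hour level, C₁₈, is roughly C₁/3. Multiplication thus ranks the dishes backward.

The ratio varies between labs, so establish it directly. At noon, test responses in both dishes, wash three pools of six larvae from each, and quantify valproate by mass spectrometry. If C₁₈/C₁ is clearly below 1, treat the morning dish as having the higher level.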